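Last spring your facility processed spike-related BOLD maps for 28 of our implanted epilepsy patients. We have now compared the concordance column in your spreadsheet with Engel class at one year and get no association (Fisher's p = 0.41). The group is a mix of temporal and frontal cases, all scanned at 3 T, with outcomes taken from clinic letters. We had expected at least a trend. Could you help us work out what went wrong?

Possibly nothing went wrong, as 28 patients is too few to detect anything but a very large effect. With two groups of 14, true seizure freedom rates of 70% and 40% would be missed most of the time. Look first at the two-by-two counts and the odds ratio with its exact confidence interval. If that spans both no effect and a useful one, the result is inconclusive.

Three things could also be diluting a real association, in this order of likelihood:

- The concordance column may not mean what your test needs. Concordance often means agreement with the spike field or presumed focus, whereas outcome depends on whether that tissue was removed. Unless we had your postoperative scans, it cannot reflect the actual resection. The fix is to rescore against the cavity, blind to outcome, with a rule agreed beforehand, such as BOLD maximum resected versus no significant cluster resected, among maps with a clearly dominant peak.
- Uninformative studies may have been counted as discordant. Check for patients with few spikes, heavy motion, no significant cluster or signal dropout over the target, and report them separately. Likewise, treat a spared peak as indeterminate if part of its cluster or a weaker one was removed. These patients can do well, possibly because signal loss around contacts at 3 T fragments or weakens the important activation. This may not hold at every centre, so check their outcomes and whether the resected clusters lie near electrodes, and pool them only as a sensitivity analysis.
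- Clinic letters may misclassify outcome, since "doing well" can hide continuing seizures. Have two clinicians independently score Engel I versus II to IV at twelve months, and confirm that everyone actually had a resection.

The quickest way to tell these apart is to check the column's definition and the patient ID matching, then overlay the maps on the postoperative scans for five or six patients, including some whose outcomes fit and some whose outcomes don't. Apply any resulting correction to all 28. Show temporal and frontal cases separately, since their baseline success rates differ, but don't test such small subgroups.

If you send us the four counts and the postoperative scans, with individual outcomes withheld, we can start there. Should the interval stay wide after rescoring, report the estimate and pool with another centre, as that 70% versus 40% difference needs roughly 90 to 100 patients for 80% power.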